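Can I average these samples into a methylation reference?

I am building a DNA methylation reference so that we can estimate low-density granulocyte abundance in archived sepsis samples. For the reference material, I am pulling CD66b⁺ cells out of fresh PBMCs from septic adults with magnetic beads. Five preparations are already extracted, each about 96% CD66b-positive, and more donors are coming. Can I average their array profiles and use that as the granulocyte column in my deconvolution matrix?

Establish what is in the preparations first. During sepsis, the PBMC layer can hold monocytic cells that are CD14⁺CD15⁻ and weakly CD66b-positive. Beads can recover them together with the strongly positive granulocytes, and your 96% includes both. A reference made from that blend would carry monocyte methylation patterns, so your algorithm could assign monocyte DNA to granulocytes in the archive.

For each new donor, do the following.

1. Set aside cells before and after selection. Stain for CD66b and CD14, plus viability, CD15, CD11b, CD33 and HLA-DR.
2. Gate live single cells without trimming away the monocyte scatter region, and display CD14 against CD66b.
3. Place positive boundaries using fluorescence-minus-one tubes, and let the observed clusters define low and high CD66b. Treat CD15 as corroboration, because it can discriminate poorly in sepsis.
4. Write down the CD66b-high CD14⁻ and CD66b-low CD14⁺ percentages.
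5. Extract reference DNA from sorted CD66b-high CD14⁻ cells. This matters most, because every later estimate inherits the reference's errors. Without a sorter, deplete CD14⁺ cells, select on CD66b and measure the composition again.

Both cell types are diploid, so a product with one tenth monocytic cells contains about one tenth monocytic DNA. The distortion would generally be larger for RNA, which monocytes yield in greater amounts than mature neutrophils.

Your five extracts can no longer be stained. Record them as CD66b⁺ cells enriched from PBMCs that may contain both populations, and leave them out of the reference. You can later compare them with the sorted material at sites that distinguish monocytes from neutrophils.

Avoid subtracting a standard contamination percentage. The evidence for this mixture is limited and does not establish how common or large it is, so your own plots must decide. If you suspect that the double-positive events are monocytes stuck to neutrophils, imaging can help settle that.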